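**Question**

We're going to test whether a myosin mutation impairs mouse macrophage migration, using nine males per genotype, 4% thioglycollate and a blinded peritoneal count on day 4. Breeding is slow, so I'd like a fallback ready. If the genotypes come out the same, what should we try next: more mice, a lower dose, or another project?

**Best answer**

All you'd have is a headcount in a room with two doors, which reveals little about flow through either. Cell biologists meet this when cytosolic cytochrome c understates mitochondrial leakage, probably because the protein also leaves in vesicles.

Your mutant cells could be slow both into and out of the peritoneum, so you might abandon a real phenotype.

Equal late counts can mask a migration defect, plausibly for that reason, so test exit next. On day 4, inject 1.25 µg LPS or PBS, lavage four hours later, and compare the genotypes' LPS/PBS ratios. Pilot the LPS to ensure wild-type counts fall. Greater mutant retention suggests impaired exit. Whatever you see, also run transwells on LPS-naive macrophages, with and without 10 ng/mL MCP-1.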